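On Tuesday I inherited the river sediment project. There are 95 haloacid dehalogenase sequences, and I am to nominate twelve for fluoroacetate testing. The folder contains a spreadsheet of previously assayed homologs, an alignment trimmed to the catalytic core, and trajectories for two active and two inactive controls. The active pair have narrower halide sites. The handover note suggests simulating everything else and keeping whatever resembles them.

My first job is to pair the spreadsheet's measured positives and negatives with complete sequences, so I can train a classifier. That trimmed alignment has to go. Some of the specificity lies outside the active site, particularly at the C-terminus, and I would be throwing it away.

The four trajectories are tempting, but so few controls can separate by chance. Pocket width overlaps between the two activities, and a cutoff could cost me good enzymes. Could I pick by clade? No, defluorinators have no branch of their own.

I'll realign with structural guidance, drop constant columns, one-hot encode, and tune a 1,000-tree random forest by cross-validation. Random splits will look too good if close relatives straddle them, so I'll also withhold whole clusters, keeping mutants with their parents. My baseline is the nearest assayed homolog. Should both fail, I'll simply maximize diversity.

Otherwise I want nine varied picks above about 0.8 and three from further down. This approach has little prospective support, so those three will help me check it when the fluoride readings arrive.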